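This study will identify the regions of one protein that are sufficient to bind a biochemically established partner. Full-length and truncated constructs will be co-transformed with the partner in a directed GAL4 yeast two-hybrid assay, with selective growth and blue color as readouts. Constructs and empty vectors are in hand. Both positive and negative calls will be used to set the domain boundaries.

The primary outcome will be the fraction of viable colonies activating the reporters, from 50–100 individually patched, unpooled colonies per pair. Small samples are inadequate because true interactions may register in only 5–20% of colonies. Since support for that range is limited, we will measure the full-length fraction first. A positive call will require an excess over equally sampled empty-vector controls by Fisher's exact test, reproduced in an independent transformation. Uniform growth will not be required. Boundary-defining negatives will use 100 colonies, with zero responders reported as "not detected" and bounded at approximately 3%.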